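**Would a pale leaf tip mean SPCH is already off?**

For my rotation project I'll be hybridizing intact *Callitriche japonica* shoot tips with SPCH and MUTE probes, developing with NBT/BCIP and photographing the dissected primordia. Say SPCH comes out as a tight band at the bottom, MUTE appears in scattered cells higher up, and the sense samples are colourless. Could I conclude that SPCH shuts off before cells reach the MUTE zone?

**Best answer**

No. A basal band is what colour staining gives for SPCH in this species, but tyramide fluorescence with clearing and confocal imaging also shows SPCH in apical cells, overlapping MUTE. Your colourless controls would support expression in the band without establishing absence above it. Lower sensitivity is one candidate explanation, alongside primordium stage and other differences between the protocols.

To find out what your edge means, pick primordia of equal size and take them together through the fluorescence protocol's preparation and hybridization, using one DIG-labelled SPCH probe. Only then make three portions, each with its own sense control. Develop one normally and one for longer. Give the third mouse anti-DIG, goat anti-mouse and Alexa Fluor 488 tyramide, followed by two days in 1% Calcofluor White in ClearSee. On the confocal, accept only clusters of granular dots missing from the control.

Identical edges let you keep your normal stain. Longer staining may be enough if it picks up the same additional cells without control background. If those cells appear only by fluorescence, base your comparison with MUTE on the fluorescence map.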